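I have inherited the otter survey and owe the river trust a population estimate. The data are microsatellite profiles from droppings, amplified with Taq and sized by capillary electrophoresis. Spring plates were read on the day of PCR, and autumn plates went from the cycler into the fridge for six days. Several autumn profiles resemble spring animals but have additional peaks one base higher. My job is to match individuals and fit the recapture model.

False mismatches would inflate my estimate, so those peaks come first. Taq can keep working at 4°C, putting another untemplated base on fragments that are already A-tailed. My new otters could be old otters with lengthened amplicons.

I'll repeat the autumn PCRs and match animals using immediate injections. Backup product goes straight to −20°C. To see whether our primers are susceptible, I'll also refrigerate a portion for six days. Growth of the upper peak there, with none in the frozen portion, would implicate the enzyme. I won't lengthen the final extension, since pushing tailing harder can worsen this.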